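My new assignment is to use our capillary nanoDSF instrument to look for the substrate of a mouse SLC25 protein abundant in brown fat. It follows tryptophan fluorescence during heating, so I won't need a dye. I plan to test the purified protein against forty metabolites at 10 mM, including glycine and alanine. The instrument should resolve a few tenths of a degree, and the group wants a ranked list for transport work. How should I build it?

The usual way would be to rank everything that rises reliably above the buffer capillaries, but that treats any stabilization as recognition. Glycine and alanine at 10 to 50 mM increase the melting temperatures of SLC25 carriers whose substrates are unrelated to them. A precise instrument will only make me surer that such a rise exists. I should be especially wary if either gives roughly a degree or less at 10 mM, which would look quite credible when real substrates can fall short of two degrees.

So the forty-compound run will be my first pass, and the list will come from a second run.

First, I'll get several relatives whose substrates are known and unrelated to my hits, such as the carriers for phosphate, dicarboxylates and ADP/ATP. I'll bring them all into the buffer, detergent and lipid used for the mouse protein and check that each gives a readable transition.

Next, I'll load triplicate capillaries of every protein with each hit at 10 mM and 50 mM. Glycine goes in at both concentrations regardless, and each protein gets triplicates with nothing added.

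Then I'll take each protein's mean melting temperature with a compound and subtract its own mean with nothing added. That gives me two tables of shifts, one per concentration, with compounds as rows and proteins as columns.

Finally, I'll read across each row. A roughly level row is no evidence of a substrate, however small its error bars. That holds even if glycine and alanine are the only responders and seem to make a neat chemical pair. I won't apply a one-degree threshold or deduct a fixed amount, since the effect need not be the same size on my protein.

If every row is level, I'll tell the group we have no convincing candidate and need a broader library. Otherwise I'll send for transport testing the compounds, glycine or not, whose rows show the mouse protein responding alone or well ahead of the rest.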